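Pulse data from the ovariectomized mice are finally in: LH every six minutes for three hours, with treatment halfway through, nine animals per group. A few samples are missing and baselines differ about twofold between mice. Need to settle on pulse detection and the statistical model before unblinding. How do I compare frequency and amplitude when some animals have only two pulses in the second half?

I'll analyse frequency as counts, since two pulses make a valid count but a poor interval estimate.

1. Detect pulses blind with PULSAR Otago, using published ovariectomized settings and our assay's error profile. Interpolate single gaps only, never as peaks, and subtract longer gaps from observed time.
2. Fit counts with a Poisson mixed model, testing group by period, with a mouse random intercept and log observed time as offset. If underdispersed, switch to Conway-Maxwell-Poisson.
3. Model each pulse's log amplitude (peak minus preceding nadir) with the same predictors in a linear mixed model. This accommodates twofold scale differences and sparse pulses. Pulseless periods contribute only to frequency.

Before unblinding, I'll also specify mean LH as a secondary outcome and a 20% rise threshold as a sensitivity check, because shrinking pulses can masquerade as fewer pulses.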